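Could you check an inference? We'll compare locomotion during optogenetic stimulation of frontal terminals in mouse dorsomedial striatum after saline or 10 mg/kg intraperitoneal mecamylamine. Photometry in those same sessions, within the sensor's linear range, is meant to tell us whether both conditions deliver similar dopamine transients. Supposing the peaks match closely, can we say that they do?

Yes, though an unchanged response to a strong input does make me pause, since an output near its ceiling can hide a large change upstream. Chemical modification of an ion channel can slow only modestly when most of the active reagent is removed, probably because another step limits the rate. Systemic mecamylamine can similarly spare optogenetic dopamine while reducing sensory responses, possibly because the drive overcomes a partial block. Testing nicotinic dependence therefore takes local infusion through an optofluid cannula.

But that error requires an inference about receptors. You are asking how large the transient is, in the very sessions that matter, and equal peaks are equal however many receptors are blocked. Keep the injections, and report the paired difference with its confidence interval.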